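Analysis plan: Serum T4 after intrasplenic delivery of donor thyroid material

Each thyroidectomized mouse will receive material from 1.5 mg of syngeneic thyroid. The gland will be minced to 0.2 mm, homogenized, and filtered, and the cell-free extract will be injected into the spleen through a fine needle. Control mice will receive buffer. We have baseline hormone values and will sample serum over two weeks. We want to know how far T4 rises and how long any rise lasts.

The preparation will go ahead as written. Fragment size becomes a concern when living thyroid must establish itself in the spleen. In that setting, 0.2 mm pieces tend to disappear, and blood supply returns within about two days, so pieces near 0.7 mm pushed through a 20G needle are the better choice. That advice has mixed support across laboratories, and anyone grafting should verify it with four-week histology. Our mice receive a cell-free extract, so there are no follicles to preserve. Fine mincing simply makes homogenization more even.

We will assay T4 in each extract to document the dose and keep the injection volume constant. For every mouse, we will subtract its baseline from each later serum value, then calculate the peak change and the area under the curve by the trapezoidal rule. We will report differences from the buffer group with confidence intervals, treating the mouse as the experimental unit. Duration will be reported as the last sampling time at which T4 exceeds the control range.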